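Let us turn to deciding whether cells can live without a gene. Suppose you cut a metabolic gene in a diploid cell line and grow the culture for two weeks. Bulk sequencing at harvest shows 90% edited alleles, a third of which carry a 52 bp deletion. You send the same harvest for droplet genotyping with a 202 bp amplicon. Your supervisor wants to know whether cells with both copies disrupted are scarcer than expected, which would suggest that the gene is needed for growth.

First, work out what the instrument might report if the knockouts were perfectly healthy. Multiply the bulk edited fraction by the share of edits that are not deletions longer than about 40 bp. Here, 90% times two thirds gives 60%. Until this amplicon is validated, that is your working expectation.

Why set aside a third of the edits when their primer sites survive? Take 52 from 202 and you have 150 bp. Below roughly 170 bp, products may yield too few reads in each cell. Callers typically want ten reads and a 20% allele fraction, so a cell with two disrupted copies can be miscalled or discarded. You could then announce that knockouts die when they were sitting in the tube all along.

Support for this effect is narrow and its mechanism is unsettled, so check your own harvest. Overlay the indel sizes from the two assays, then inspect junction reads, depth and uncalled cells. Selection during growth cannot explain a deletion that is plentiful in bulk yet scarce in droplets from the same flask. If you see that pattern, withhold the fitness conclusion.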